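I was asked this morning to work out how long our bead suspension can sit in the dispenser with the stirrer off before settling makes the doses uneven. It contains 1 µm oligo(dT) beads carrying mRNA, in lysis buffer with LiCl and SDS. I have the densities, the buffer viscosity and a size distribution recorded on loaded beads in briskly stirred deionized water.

I cannot assume that distribution represents single beads. Although charge repulsion should favour water, loaded beads can clump there to around 3–6 µm within minutes, even when stirred, yet remain near 1.1 µm in salty SDS buffer. Settling speed scales with diameter squared, so my hold time could come out far too short. I will sonicate a sample in our buffer, size it immediately and every five minutes, and check by microscopy, since bead types may differ. That diameter goes into Stokes' law, v = Δρ·g·d²/(18η).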